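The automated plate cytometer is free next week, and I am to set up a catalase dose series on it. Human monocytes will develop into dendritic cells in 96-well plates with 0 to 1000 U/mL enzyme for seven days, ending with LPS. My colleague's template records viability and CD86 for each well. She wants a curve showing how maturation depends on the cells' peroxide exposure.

My difficulty is the horizontal axis. More enzyme need not mean less oxidant within the cell. After days at the top dose, the internal signal could be up by half or so even with medium peroxide down, probably because production adapts. That expectation has slender support, and I can't presume the curve's shape.

Each dose therefore gets two more readouts: Amplex UltraRed with peroxidase on the supernatant, and CellROX on the cells. I'll subtract dose-matched unstained medians and normalise to the same donor's zero-enzyme wells.

To learn what drives CD86, I'll repeat the series, zero included, with vehicle, MitoQ or DPI. I'll adjust from 20 nM MitoQ and 10 µM DPI until they dim the cells without killing them. If suppressing internal oxidants lifts CD86 back towards control, a surplus is implicated. If it mimics or steepens the decline, depletion fits better.

She will get CD86 plotted against each compartment separately, with CellROX described as a general oxidant signal because it does not specifically report peroxide.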